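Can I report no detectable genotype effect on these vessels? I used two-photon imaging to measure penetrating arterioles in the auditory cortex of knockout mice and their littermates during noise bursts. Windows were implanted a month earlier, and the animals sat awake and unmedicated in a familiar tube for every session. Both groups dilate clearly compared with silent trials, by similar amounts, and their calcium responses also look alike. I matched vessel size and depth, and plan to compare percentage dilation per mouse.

Yes, go ahead. A null result would be suspect under chlorprothixene, which can almost erase dilation while leaving wide-field calcium looking healthy. Mice needing immobilisation would then be better on about 1% isoflurane alone. Yours were awake and unmedicated, so that cause is absent.

Calculate 100 × (peak diameter − baseline diameter) / baseline diameter from trial averages, average within each mouse, and report the genotype difference with its confidence interval. Findings on sedation vary between labs, so repeat your silent-trial check if you ever introduce a drug.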